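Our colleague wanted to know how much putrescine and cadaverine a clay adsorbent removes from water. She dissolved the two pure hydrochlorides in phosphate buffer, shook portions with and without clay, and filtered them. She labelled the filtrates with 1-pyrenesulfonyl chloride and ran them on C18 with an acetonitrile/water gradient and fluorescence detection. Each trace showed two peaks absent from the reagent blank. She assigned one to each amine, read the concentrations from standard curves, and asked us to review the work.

Her use of one peak per amine is correct. With this reagent, that practice fails when histamine is present. Fully labelled histamine can give three widely separated peaks, which must be found and summed, and the last can merge with cadaverine. Her solutions, however, were made from pure putrescine and cadaverine. These linear amines give one peak each, and there is no histamine to search for.

She can complete the job by the ordinary procedure.

1. Label standards and filtrates alike at about pH 9.6 and 60 °C for 15 minutes, using a few hundredfold excess of reagent, and quench with proline. Check the pH of the final mixture, since the phosphate may shift it and the signal falls at pH 10 and above.

2. Excite at 350 nm and detect near 486 nm. This selects the excimer emission of products carrying more than one pyrene.

3. Confirm the two retention times by running each amine alone against the reagent blank. Putrescine should elute first.

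4. Check that the peaks are separated to baseline, with a resolution of at least 1.5, and integrate one peak for each compound.

5. Spike a filtrate from the clay treatment at several levels and compare its calibration slopes with those of pure standards. If they agree, her existing curves stand. If they differ, use standard addition, dividing the intercept by the slope to obtain the concentration.

6. Check recovery with a separately spiked filtrate. Add this spike after the clay has been removed, so that adsorption is not counted as analytical loss.

The fraction removed is then one minus the concentration with clay divided by the concentration without it. Provided these routine checks pass, she can report that value for each amine from the areas she already has.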